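When samples capture different portions of a system, their differences are easily mistaken for changes in the system itself.

In developing fly wings, slow-growing cells competing with normal neighbours occupy more territory in females than in males. Nobody knows why, but an unsexed batch that happens to be mostly female can suggest that a treatment has rescued those cells.

In growing minipigs, a skull opening gradually ceases to frame the same piece of brain. Labelled sites on its outer side disappear beneath bone, and can be written off as failures. One sample changes in membership and the other in location, but neither compares like with like.

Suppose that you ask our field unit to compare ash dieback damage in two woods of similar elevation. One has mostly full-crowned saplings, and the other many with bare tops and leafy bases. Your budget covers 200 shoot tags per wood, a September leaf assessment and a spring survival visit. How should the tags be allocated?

The two sites present different things to a surveyor, and each mean will be pulled toward whichever is most available. Vigorous collar sprouts resemble the female larvae, a subgroup with its own typical score. Crown death acts like skull growth, altering what is in view. Together they could make the more devastated wood appear the healthier. Unlike sex, though, vigour is continuous, so you will need a working boundary.

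Ash shoots with more than 20 leaves, usually collar sprouts on badly damaged saplings, can show much less necrosis and subsequent death than ordinary shoots. This rests on sparse observations and remains unexplained. We advise tagging the terminals of two reachable branches on 100 saplings per wood, recording crown dieback, shoot origin and leaf count. Check the 20-leaf boundary by plotting both outcomes against leaf count within each wood. Base your comparison on ordinary shoots, report the vigorous ones separately, and then refit with them included to see how much they matter.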